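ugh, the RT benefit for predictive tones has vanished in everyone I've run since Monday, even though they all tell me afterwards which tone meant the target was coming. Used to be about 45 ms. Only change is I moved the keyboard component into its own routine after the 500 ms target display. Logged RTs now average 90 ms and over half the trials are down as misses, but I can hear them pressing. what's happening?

Your RT clock is almost certainly starting 500 ms late. The keyboard component times from its own onset, which is now target offset, so a logged 90 ms is really about 590 ms. Presses made during the target are discarded before the keyboard starts listening, which explains the misses you can hear. You're keeping only the slow tail of each condition, and losing the most trials where people are fastest, which squeezes out the benefit.

Assuming this is PsychoPy, either fix will work:

- The simplest is to move the keyboard back into the target routine, starting with the target and lasting for your full response window, say 1500 ms. Keep the target at 500 ms and sync the keyboard timing to the screen. Untick "Force end of Routine" if a press shouldn't cut the display short.
- If you need the separate routine, put a keyboard in both and take the first press, adding the target duration to RTs from the second. Untick "Discard previous" on the second only, so presses at the boundary survive.

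Before the next participant, run 20 trials yourself, pressing quickly on half and deliberately waiting until the target disappears on the rest. The current version should log the quick ones as misses. The fixed one should catch them all, with quick presses at roughly 250 to 400 ms and late ones above 500. If any still go missing, restore last week's version and repeat the test.

For the sessions since Monday, look in the .log files, which may have timestamped keypresses even where the CSV shows a miss. If so, subtract each target onset from the first press after it to rebuild the RTs, checking that the recorded trials come out at their logged value plus 500 ms. Otherwise, exclude those sessions from the RT analysis and recruit replacements, since these people already know the tones. Just adding 500 ms won't rescue the data, because the fast responses would still be absent.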